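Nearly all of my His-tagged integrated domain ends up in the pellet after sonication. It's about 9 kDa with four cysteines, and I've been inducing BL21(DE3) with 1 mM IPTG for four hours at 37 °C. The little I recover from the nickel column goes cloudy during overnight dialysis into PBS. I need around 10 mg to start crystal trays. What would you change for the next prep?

I'd slow expression first, as the domain is probably misfolding.

1. Induce at OD600 0.6 with 0.2 mM IPTG, overnight at 18 °C.
2. Compare BL21 with SHuffle in 50 ml cultures, in case the cysteines form disulphides. Try a cleavable SUMO or MBP fusion too, then scale the most soluble to 4 to 6 litres.
3. Replace dialysis with prompt gel filtration into 20 mM HEPES pH 7.5 and 300 mM NaCl, adjusting pH to at least one unit from the pI.

Run the cloudy material with and without reductant. Oligomers that disappear on reduction suggest stray disulphides, so try 1 mM TCEP unless the fold needs disulphides. If it binds zinc, use BL21 with TCEP in the buffers and 50 µM zinc in the medium.

Failing that, refold the pellet from 6 M guanidine.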